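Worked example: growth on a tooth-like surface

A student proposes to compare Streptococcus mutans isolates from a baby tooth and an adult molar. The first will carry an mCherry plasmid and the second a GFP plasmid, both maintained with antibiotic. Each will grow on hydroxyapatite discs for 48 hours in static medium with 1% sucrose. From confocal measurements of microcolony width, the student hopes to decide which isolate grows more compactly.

The design needs a reference for each isolate, namely its untransformed parent. Labeling can reshape static sucrose biofilms, to the point that an isolate forming a lawn with a GFP construct forms aggregates with an mCherry construct. Compact red microcolonies would thus be ambiguous. Whether such changes arise from the protein, its plasmid, the marker, the antibiotic or a chance mutation is an open question.

The student should prepare three sets of discs per isolate: parent without antibiotic, labeled strain without antibiotic, and labeled strain with antibiotic. Each set requires three independent cultures. Continued fluorescence must be verified, because cells that have lost the plasmid could conceal an effect. Since the discs are opaque, all receive a common stain and are imaged at five or more locations.

A labeled strain qualifies when its architecture, with and without selection, lies within replicate variation of the parent's. Otherwise the other reporter is tested, followed if necessary by a fresh transformant or another vector or marker. Neither color is presumed harmless. The student should compare microcolony widths using qualified strains alone.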